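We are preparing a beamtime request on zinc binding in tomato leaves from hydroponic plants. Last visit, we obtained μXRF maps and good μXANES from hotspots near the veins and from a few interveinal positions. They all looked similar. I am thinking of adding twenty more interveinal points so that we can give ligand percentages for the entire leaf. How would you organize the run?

Put bulk XANES of matched leaves first, compare it with your hotspots, and take the percentages from the bulk fit. Your interveinal positions may have given good spectra precisely because they were fairly rich in zinc. They can mirror the hotspots while a large, dilute pool is bound differently, and twenty similar points would miss it again.

1. Before traveling, plot your points on each map's intensity histogram, accounting for leaf thickness. Classify their loading as high, moderate or low by counts alone.

2. On a representative map, sum the background-subtracted counts of all pixels in the range you sampled and divide by the map total. Call this w. A species with fraction f in that range obeys f_bulk = w × f + (1 − w) × f_rest, where f_rest is its fraction elsewhere. Your present data thus allow anything from w × f to w × f + 1 − w.

3. At the beamline, measure intact leaves with a broad beam, or powder kept frozen throughout. Grinding fresh leaves can expose zinc to vacuolar acids. Run both preparations if possible, since the evidence for this sampling effect is thin and preparation may contribute to it.

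4. Use the remaining time on truly faint areas by widening the beam, counting longer or summing weak spectra.

5. Apply one calibration and reference set to all fits. Compared with zinc malate, zinc histidine has a lower, broader white line and an edge about 1 eV lower. Malate can stand in for citrate or hydrated zinc. Check by EXAFS, expecting Zn–O/N distances of about 1.96–2.03 Å if tetrahedral and 2.06–2.12 Å if octahedral.

6. Fit the bulk as a combination of your microbeam spectra. A good fit supports their being representative, whereas a poor one points to an unsampled pool or altered material.

Should bulk measurements prove impossible, publish the point results with their loadings and say explicitly that the leafwide percentages are unknown.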